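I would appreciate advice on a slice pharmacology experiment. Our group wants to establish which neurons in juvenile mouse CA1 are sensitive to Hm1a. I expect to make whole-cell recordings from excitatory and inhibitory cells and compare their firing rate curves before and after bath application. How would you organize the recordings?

Build them around inputs that only sometimes fire the cell. Hm1a can leave firing rate curves nearly unchanged while taking oriens interneurons from spiking on about half of synaptic trials to about four in five. Wild-type pyramidal cells also spike more readily.

Use current clamp at −60 mV, within ±50 pA of holding current, and leave synaptic transmission unblocked. For each cell, adjust ten Schaffer collateral shocks at 1 Hz until four to six succeed, and never alter that intensity again. Next, find the voltage at which dV/dt hits 10 mV/ms during 10 ms rheobase pulses. Repeat both tests in 50 nM Hm1a. This threshold measurement catches the drug even in Scn1a A1783V pyramidal cells, where shocks do not.

Follow the fiber volley and field EPSP as well. If the peptide is strengthening the input to your cell, some of the gain in probability would belong upstream. Judge each cell type's sensitivity from group changes in both readouts against time-matched vehicle.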